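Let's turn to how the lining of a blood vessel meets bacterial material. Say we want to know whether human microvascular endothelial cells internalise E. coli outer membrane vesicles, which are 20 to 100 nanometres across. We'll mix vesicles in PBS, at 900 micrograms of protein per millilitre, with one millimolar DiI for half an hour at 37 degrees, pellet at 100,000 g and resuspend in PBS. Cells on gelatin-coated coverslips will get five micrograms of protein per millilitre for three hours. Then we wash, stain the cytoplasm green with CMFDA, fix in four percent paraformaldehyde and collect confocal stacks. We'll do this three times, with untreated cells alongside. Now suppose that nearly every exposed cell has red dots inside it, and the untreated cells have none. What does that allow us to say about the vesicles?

DiI is a greasy dye that lodges in membranes and dissolves very poorly in water. At one millimolar in PBS, much of it will form aggregates, some about the size of vesicles. When we spin at 100,000 g, those aggregates pellet too, and we resuspend them with our sample. Endothelial cells can take them up over three hours, giving red dots just like the ones we hoped to see.

So we can say that dye has entered the cells, but we cannot yet say that vesicles have. Our confocal stacks locate the dots without identifying them, untreated cells never met the dye, and three repeats reproduce the same ambiguity.

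We need to carry DiI without vesicles through the identical incubation, spin and exposure. We should also use less dye and separate the labelled vesicles on a density gradient. If the matching dye-only fraction leaves cells dark, and the internal dots also stain for a vesicle protein such as OmpA, we have good grounds to say the vesicles were internalised.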